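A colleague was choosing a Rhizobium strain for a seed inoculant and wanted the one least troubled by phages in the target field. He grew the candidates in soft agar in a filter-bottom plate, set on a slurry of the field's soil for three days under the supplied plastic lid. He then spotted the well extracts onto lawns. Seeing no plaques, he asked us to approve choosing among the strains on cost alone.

Repeat the enrichment with adhesive PCR film firmly closing each well before choosing a strain. A plastic lid lets wells lose liquid even on wet slurry, and soft agar in that state can return no phage when phages are present. These blank lawns therefore cannot show that the candidates are equally safe. Film still permits enrichment, since phage entry does not depend on evaporation and aerobes can serve as hosts without vents. Include a separate reservoir spiked with a known phage, and compare candidates only if that control amplifies and well volumes hold.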